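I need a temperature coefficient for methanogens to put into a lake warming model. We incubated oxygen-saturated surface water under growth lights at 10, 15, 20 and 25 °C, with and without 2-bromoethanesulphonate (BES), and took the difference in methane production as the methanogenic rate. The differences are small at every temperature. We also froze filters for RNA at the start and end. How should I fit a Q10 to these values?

Hold off on fitting, and extract those filters. BES can boost methane production in water like yours, sometimes many-fold, so each difference represents methanogenesis blocked minus other production stimulated. Small values could hide active methanogens despite complete inhibition, and any temperature trend could belong to either term. Measure mcrA transcripts and methanogen 16S rRNA in the untreated samples at every temperature. If sensitive assays find nothing, model methanogens as minor. If they are active, their Q10 still needs an independent rate measurement. Meanwhile, fit the controls and label that coefficient as net community production.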